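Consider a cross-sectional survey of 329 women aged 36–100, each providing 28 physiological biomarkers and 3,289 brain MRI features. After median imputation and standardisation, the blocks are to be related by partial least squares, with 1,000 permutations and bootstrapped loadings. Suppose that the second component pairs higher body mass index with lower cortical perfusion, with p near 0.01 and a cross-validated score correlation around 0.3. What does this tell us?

Partial least squares finds weighted combinations of biomarkers and brain features that covary as strongly as possible, with each later component describing covariance left over from earlier ones. With ten times as many brain features as women, it can produce a convincing in-sample correlation from noise, so could this component be such an artefact?

The checks make that unlikely. Permuted datasets have the same dimensions and the same opportunity to overfit, yet only about 1% gave a component this strong. More directly, weights fitted to noise would give a correlation near zero in held-out women. The chance variation at this sample size is roughly 0.06, far below the observed 0.3.

The result therefore supports a modest, reproducible association: women with a biomarker profile marked by higher body mass index tend to have lower measured cortical perfusion. The two scores share roughly 9% of their variance in held-out data, and the bootstrap intervals identify which biomarkers and regions contribute reliably. As a cross-sectional finding, it leaves the direction of cause open.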